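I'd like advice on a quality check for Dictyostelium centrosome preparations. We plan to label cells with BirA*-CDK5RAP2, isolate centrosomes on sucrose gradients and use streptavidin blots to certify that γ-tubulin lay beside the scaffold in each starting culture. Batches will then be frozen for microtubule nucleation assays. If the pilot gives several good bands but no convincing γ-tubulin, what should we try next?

Your pass mark requires the thing being checked to take part in its own detection. When it is a reluctant participant, perfectly good samples fail. Plant virus surveys have this trouble with small RNA sequencing, which relies on the host chopping up viral RNA. Infected plants can appear virus-free, possibly because that response is weak.

For you, γ-tubulin has to accept biotin, and in Dictyostelium it scarcely does. You would throw away sound batches in the belief that their centrosomes were disorganised.

A protein's quality as a substrate can count for more than its position, so next fuse BirA* to γ-tubulin and let the scaffold receive the label. Confirm centrosomal localisation, run a ligase-only control, and identify bands by realigning antibody and streptavidin strips from one broad blot. Expect the fusion itself to be faint while CDK5RAP2 and CP148 are strong. That combination indicates an active ligase on a poor acceptor, so base your pass mark on the CDK5RAP2 band.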